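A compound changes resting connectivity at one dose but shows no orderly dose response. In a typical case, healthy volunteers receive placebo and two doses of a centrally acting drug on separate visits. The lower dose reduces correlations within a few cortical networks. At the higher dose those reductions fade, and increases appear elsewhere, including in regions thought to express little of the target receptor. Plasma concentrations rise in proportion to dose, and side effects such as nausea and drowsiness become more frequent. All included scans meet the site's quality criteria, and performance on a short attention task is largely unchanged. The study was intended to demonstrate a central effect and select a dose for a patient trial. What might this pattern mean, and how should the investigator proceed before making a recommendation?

Most likely, the higher dose adds changes in arousal or physiology that mask the effect seen at the lower dose. Increases in receptor-poor regions and more side effects both point that way, and neither routine quality checks nor a brief attention task excludes it.

The main possibilities, likeliest first, are these:

- Drowsiness raises widespread correlations. Check eye recordings, sleepiness ratings and global signal amplitude, and compare early with late scan segments.
- Nausea or the drug alters breathing, circulation or movement. Compare these across visits, then reanalyse with physiological regressors and stricter censoring, with and without global signal regression. Spatially structured artefacts can survive these steps and make decreases look like increases, so also compare results with and without denoising by independent component analysis (ICA).
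- The lower dose finding is noise. Test the doses directly against each other, accounting for visit order.
- The response is truly biphasic or involves another receptor. This gains credibility if it survives those checks and tracks individual exposure. Downstream effects can also appear in receptor-poor regions.

The investigator should fix this analysis plan before rerunning anything. If the reductions emerge at both doses after correction, masking is supported, although correction can also remove real drug effects. If phase-randomised copies of the added regressors give the same result, suspect signal loss from regressor count alone. Report changes that differ between pipelines as pipeline-dependent.

For now, the data suggest a central effect but cannot select a dose. The lower dose is a reasonable provisional choice if occupancy or other pharmacodynamic evidence supports it. Otherwise, run a small crossover with an intermediate dose, EEG, end-tidal CO2 and perfusion imaging, or take both doses into the trial.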